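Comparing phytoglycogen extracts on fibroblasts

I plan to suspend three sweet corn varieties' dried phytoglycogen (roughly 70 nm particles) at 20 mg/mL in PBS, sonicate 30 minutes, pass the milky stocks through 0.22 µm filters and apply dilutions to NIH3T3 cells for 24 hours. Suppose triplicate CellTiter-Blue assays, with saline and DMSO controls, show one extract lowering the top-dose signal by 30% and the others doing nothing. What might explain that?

The obvious reading is that one extract modestly reduces the number or metabolic activity of the fibroblasts at its top dose. CellTiter-Blue measures resazurin reduction, so a 30% fall could reflect slower growth, lower metabolism or some cell death. Phytoglycogen itself is a fairly inert glucose polymer, which makes something carried along with it, such as protein, phenolics or a processing residue, the likeliest cause.

Filtration could undo that comparison if it removed most of the two inactive extracts while letting the third through. That would require much of their mass to remain in clumps larger than the pores. However, 70 nm particles are about a third of the nominal pore width, and phytoglycogen is highly hydrated, essentially uncharged and readily dispersed at 20 mg/mL, especially after 30 minutes of sonication. The milkiness needs no aggregates to explain it, because particles of this size scatter plenty of light at 2% by weight. Adsorption to the membrane would also be tiny beside the tens of milligrams passing through. The delivered doses should therefore be close to nominal for all three.

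The straightforward reading holds. One preparation is mildly inhibitory at the highest concentration, probably because of its composition, while the other two have no detectable effect over 24 hours in the range tested.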